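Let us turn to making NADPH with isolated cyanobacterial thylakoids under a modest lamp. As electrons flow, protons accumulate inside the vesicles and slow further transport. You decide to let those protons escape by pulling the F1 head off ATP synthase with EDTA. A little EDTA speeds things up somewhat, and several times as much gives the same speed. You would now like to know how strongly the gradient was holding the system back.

It was holding back more than your graph suggests. EDTA also takes away the phycobilisomes that gather light, so you have released the brake while easing off the accelerator. Expect only about a third more NADPH that way. To see the full effect, strip with 10 mM EDTA, wash into magnesium buffer, and incubate treated and untreated membranes with purified phycobilisomes for 20 minutes in darkness. Use enough that extra antennae bring no extra speed. Now the stripped membranes should run about twice as fast, much as with a chemical uncoupler.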